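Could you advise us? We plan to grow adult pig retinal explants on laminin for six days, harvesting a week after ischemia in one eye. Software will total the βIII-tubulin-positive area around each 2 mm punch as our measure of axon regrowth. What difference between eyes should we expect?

Your software reads one protein as one structure, in tissue whose state you have changed. When a protein has several owners, its total needn't follow the one you care about. In genome mapping, MPP8 stands in for the silencing complex HUSH, yet also binds without it, and can rise where the complex is being lost.

Here the other owners would be glia, so I suspect a larger area after ischemia that overstates regrowth. In rats, that injury increases the migration of Müller cells and astrocytes, some of which express βIII-tubulin. Pigs need checking, and axons might increase too.

Co-stain for the glial marker GFAP and look for double-labelled cells outside the punches. Measure regrowth by counting, blind, only GFAP-negative axons that cross a line 200 µm from the edge.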